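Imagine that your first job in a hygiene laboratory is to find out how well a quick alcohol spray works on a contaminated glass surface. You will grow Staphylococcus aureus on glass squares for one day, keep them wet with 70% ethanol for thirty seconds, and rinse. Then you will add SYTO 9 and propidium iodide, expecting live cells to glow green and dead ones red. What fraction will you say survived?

Before you answer, look inside the green cells. After this kind of treatment, many can be hollow, with a bright rim around a dark centre. At widefield resolution they are hard to tell from filled cells, so a simple green count puts both among the survivors.

Our best bet is that these rings are damaged. They have probably lost their nucleic acids, leaving propidium iodide nothing to bind, while SYTO 9 sticks to something else near the membrane. Some might be alive and merely stain badly inside. Waiting won't help you, because they stay green even after a day in propidium iodide in the fridge.

Labs don't all see the same thing, so start by testing your own system. First, prepare untreated squares, sprayed squares and squares fully killed with ethanol, with a matching set for plating.

Second, stain with roughly 5 micromolar SYTO 9 and 30 micromolar propidium iodide.

Third, and this matters most, image finely enough to separate rim from interior. Use structured illumination if you can, and view the two channels separately.

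Fourth, sort the cells. A green interior with no red goes under I. A red interior goes under R, even if its rim is green. A hollow ring goes under H.

Fifth, compare with your plates. Are rings common in healthy samples? Then titrate SYTO 9 and score again. Do they go up as colonies go down? That points to damage, and the correction to try is I divided by the sum of I, R and H. Leaving damaged rings among the living multiplies your answer by 1+H/I, so equal numbers of hollow and filled green cells double it.

When you write up the spray test, give the intact fraction and the ring count separately, and take your survival figure from the colonies.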